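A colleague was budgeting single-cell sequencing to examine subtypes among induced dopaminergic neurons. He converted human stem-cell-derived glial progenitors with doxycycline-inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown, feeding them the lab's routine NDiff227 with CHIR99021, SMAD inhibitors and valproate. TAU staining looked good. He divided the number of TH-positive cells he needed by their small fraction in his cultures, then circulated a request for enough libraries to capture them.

His arithmetic is sound, but he should change the medium before buying libraries. That base and cocktail suppress TH conversion in glial progenitors while sparing TAU, although fibroblasts benefit from CHIR99021. He should maintain 2 µg/mL doxycycline from the day after transduction and move to B27/Neurobasal on day 3, keeping trophic factors and excluding CHIR99021, SMAD inhibitors and valproate. TH yield could rise about tenfold. Because the evidence is limited and unconverted glia keep dividing, he should recount the TH fraction among all cells in independent batches and budget from that.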